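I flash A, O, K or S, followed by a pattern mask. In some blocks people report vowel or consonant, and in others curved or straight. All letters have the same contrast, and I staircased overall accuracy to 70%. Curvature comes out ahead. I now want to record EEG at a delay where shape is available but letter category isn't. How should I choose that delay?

Before choosing, check that the four letters are equally detectable. If your mask hides O and S best, people can answer "curved" whenever they see nothing. That trick gives no advantage for vowel versus consonant, so your EEG contrast could reflect guessing. A pooled staircase cannot reveal this.

Run a present/absent pilot with the same mask, jittered in position, and half the trials blank. Interleave letters across delays from chance to ceiling. For each person, letter and delay, compute d′ = z(hit rate) − z(false-alarm rate) from the shared blanks, and bootstrap intervals. Compare letters at the middle delays, looking for weak ones that share an answer. Adjust each letter's contrast or stroke width and retest until detection is similar.

Then keep each letter's settings fixed across tasks, and see whether the gap survives at delays that avoid floor and ceiling. Only then pick your EEG delay. Matching is a reasoned precaution with little direct testing, so retain a detection block during recording and inspect errors by letter.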